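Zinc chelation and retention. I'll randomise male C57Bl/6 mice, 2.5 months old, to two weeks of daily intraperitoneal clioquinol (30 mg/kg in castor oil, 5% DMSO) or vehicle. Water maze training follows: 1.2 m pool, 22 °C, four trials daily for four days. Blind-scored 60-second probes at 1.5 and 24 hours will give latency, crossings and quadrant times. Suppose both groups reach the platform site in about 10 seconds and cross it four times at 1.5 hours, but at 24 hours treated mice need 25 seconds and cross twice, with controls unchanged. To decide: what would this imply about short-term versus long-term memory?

Your early probe is a useful control for performance. Poor swimming or motivation could lengthen searches, but it would have to be absent at 1.5 hours and large enough to more than double latency a day later. After two weeks of dosing that is unlikely, provided no injection falls just before one probe. Swim speeds will confirm it.

The first probe also teaches mice that the platform has gone, so treated animals might simply abandon the site sooner. However, controls have the same experience without declining, and one unrewarded minute is little against sixteen training trials. Separate groups for each delay would exclude this.

Bear in mind that, after four training days, the 1.5-hour probe draws on earlier days' learning as well as the latest session, so it isn't a pure short-term memory test.

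I would read the result as preserved short-delay recall with impaired 24-hour retention, consistent with less durable long-term memory, especially if target-quadrant time agrees and the treatment-by-delay interaction holds. It would not distinguish consolidation from retrieval, or establish zinc as the cause, since clioquinol also binds copper and redistributes metals.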